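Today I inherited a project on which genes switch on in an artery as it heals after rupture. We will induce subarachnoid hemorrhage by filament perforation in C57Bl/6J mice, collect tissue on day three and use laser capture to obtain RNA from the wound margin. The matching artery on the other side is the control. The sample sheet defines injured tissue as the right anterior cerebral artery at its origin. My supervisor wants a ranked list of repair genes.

Before I think about sequencing depth, I need to know that the tissue labeled "wound" contains one. The sheet assigns that label by anatomy. Yet in this strain the filament usually appears to break out of the proximal intracranial internal carotid artery (ICA), probably because it is too stiff to take the sharp turn just inside the skull.

If I capture the anterior cerebral origin, I will mostly be comparing unpunctured wall bathed in blood with wall from the other side. I could get a convincing gene list and wrongly call it repair. Nor can I simply pick another fixed spot, since the exit differs between mice.

**Each specimen has to begin at the carotid canal, and each wound has to be seen before I capture it.**

The location rests on limited work, largely in freshly killed young females, so I will start with a pilot using our mice and filament. Immediately after euthanasia, I will advance about 2 mm past resistance and leave the filament to mark the hole. Feel alone is no guide, as resistance can come from the bend or be absent. After opening the skull laterally from the foramen magnum and removing the calvarium, I will press the cerebellum lightly to free the brain. I will follow the filament from the canal, log its exit and cut it before the brain comes out.

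On day three, I will cut the ICA in plain view, level with the canal's inner opening. The specimen will extend past the bifurcation to include a middle cerebral stump and the proximal anterior cerebral artery. Sectioning will start proximally, and I will capture margins only where a breach has intact vessel on both sides. Controls will come from the corresponding level opposite.

A missing breach, or one at the specimen's edge, sends me back to the skull-base stump. If that becomes common, I will consider decalcifying bone with artery, after testing whether the RNA survives.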